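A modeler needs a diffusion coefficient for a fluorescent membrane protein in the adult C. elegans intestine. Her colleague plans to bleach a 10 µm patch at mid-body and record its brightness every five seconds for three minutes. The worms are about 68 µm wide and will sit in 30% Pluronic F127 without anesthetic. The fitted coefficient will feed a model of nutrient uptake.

The coefficient scales as patch radius squared divided by recovery time. If unbleached tissue slides into the measured region, recovery looks faster and the coefficient is inflated. Movement between frames must therefore be much smaller than 10 µm.

Gel alone allows adults about 120 µm per interval, and 40 µm spacers allow about 24 µm. Either replaces the whole patch. Movement falls to 1–2 µm when the body is flattened to half its width or just under, so that it grips the glass. Beads of 30 µm achieve this, giving a compression of 1 − 30/68 = 0.56.

Add these polystyrene beads to 30% w/v F127 kept at 4°C. Apply it around worms in 10 µL of buffer and onto the coverslip, press to one bead's depth within two minutes, and let it set at room temperature. Stay within ten minutes, a well-tolerated exposure.

Register frames before fitting, because internal structures still wander a few microns. Since reports from different labs disagree, verify stability with five-second time-lapses of several worms before passing any coefficient to the model.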